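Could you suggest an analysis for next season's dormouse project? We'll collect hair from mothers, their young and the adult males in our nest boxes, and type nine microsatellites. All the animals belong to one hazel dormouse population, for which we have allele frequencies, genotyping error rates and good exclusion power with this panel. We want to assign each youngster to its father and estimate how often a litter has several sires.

A standard parentage analysis will do this. Panels of this size can mislead when they are used to sort animals into two pure species and their hybrids, where pure individuals may be reported as crosses. You are matching offspring to fathers within one species and making no inference about hybrid ancestry, so that problem doesn't enter into it.

Score the genotypes and enter each youngster with its mother in a likelihood-based parentage program such as COLONY. List the sampled males as candidate fathers, and supply your allele frequencies, your error rates and an estimate of the chance that a father was sampled. Allow both sexes to have several mates, since that is the behavior you want to measure.

Accept paternities at your usual confidence level. Where the father wasn't caught, use the inferred full-sibling and half-sibling groups to count sires. Then divide the number of litters with more than one sire by the number with at least two typed young, and report that proportion with its confidence interval. Go ahead with the nine loci.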